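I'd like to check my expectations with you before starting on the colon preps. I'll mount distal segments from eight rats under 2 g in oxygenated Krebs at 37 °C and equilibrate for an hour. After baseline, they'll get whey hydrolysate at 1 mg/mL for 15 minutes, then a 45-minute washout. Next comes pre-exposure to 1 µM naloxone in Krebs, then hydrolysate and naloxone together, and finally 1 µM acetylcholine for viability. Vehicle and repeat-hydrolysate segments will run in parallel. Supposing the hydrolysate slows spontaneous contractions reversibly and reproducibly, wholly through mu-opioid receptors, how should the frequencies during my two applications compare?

On the face of it, frequency should fall during the first application and hold steady during the second. Naloxone's affinity for mu receptors is in the low nanomolar range, so 1 µM should shift the agonist's concentration-response curve by roughly a few hundredfold, ample for the weak opioid peptides in a whey digest.

What could upset that is naloxone changing the rhythm itself by removing endogenous opioid tone. To mimic or hide a block, though, its effect would have to rival the hydrolysate's. At this concentration it usually does little to resting contractions in tissue from opioid-naive animals, and your pre-exposure period shows any shift and gives you the baseline for the second application. The repeat-hydrolysate segments cover desensitisation, and the vehicle segments cover drift.

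So the simple expectation holds. Frequency will drop with hydrolysate alone, recover on washout, and stay at about its naloxone-only level when the two are given together, making it clearly higher during your second application than your first.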